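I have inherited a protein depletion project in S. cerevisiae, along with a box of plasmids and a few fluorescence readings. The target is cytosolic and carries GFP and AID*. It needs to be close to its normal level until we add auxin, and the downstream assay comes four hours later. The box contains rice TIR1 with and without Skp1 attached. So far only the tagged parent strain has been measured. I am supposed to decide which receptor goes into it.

What I need most is an intact baseline, and I have time to wait. My instinct is to avoid the fusion, since better ligase assembly should mean more degradation without auxin, and tethering does strengthen depletion in fission yeast. In budding yeast, though, the order can reverse. Plain TIR1 is faster but may remove about a third of the target beforehand. Skp1-TIR1 tends to leave it alone and needs around three hours for a cytosolic protein. That makes the fusion my first choice.

The support for this is narrow and the mechanism is unknown, so I will build both with the same medium-strength promoter. Without auxin, I will subtract background and calculate leak = 1 − F(receptor)/F(no receptor), using the tagged parent as the denominator.

Then all three strains get 1 mM NAA in early log phase, since NAA alone can dim the signal. I will follow F(t)/F(0) for four hours and keep the least leaky design that finishes in time. I also need to compare abundance and function with an untagged strain, because healthy growth will not prove the tag harmless.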